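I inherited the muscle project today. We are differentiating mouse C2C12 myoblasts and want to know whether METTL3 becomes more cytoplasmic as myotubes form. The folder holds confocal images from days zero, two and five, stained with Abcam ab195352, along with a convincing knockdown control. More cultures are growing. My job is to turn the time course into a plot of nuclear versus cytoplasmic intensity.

Before drawing masks, I need to ask whether this stain could show the change we want. It probably cannot. Although ab195352 recognizes both pools on denaturing blots, it gives little cytoplasmic signal in fixed cells. The knockdown only tells me that what lights up is METTL3. I would risk inflated ratios, and no processing will recover protein that was never labeled.

So I need new staining, in this order.

1. I will order Proteintech 15073-1-AP, which detects the cytoplasmic pool as well as the nuclear one. I will confirm that it works in our mouse cells and pick the dilution that best distinguishes control from knockdown in each compartment. Otherwise, haze across a myotube could fool me.
2. I need cells with cytoplasmic METTL3. Breast cancer cells given 5 mM aspirin plus 3 mM nicotinamide for 24 hours are a starting point. I cannot assume that C2C12 cells respond likewise.
3. I will fractionate sister cultures for every time point and control, then blot whole-cell, nuclear and cytoplasmic lysates for METTL3, lamin B1 and tubulin.
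4. If feasible, I will put tagged METTL3 into depleted cells and check that the tag and METTL3 stains shift together with our fixation.
5. Once the positive control is visible, I will calculate (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) per cell, pooling the nuclei within each myotube. I will also plot each compartment alone.

Images and blots need only agree in direction. If clean cytoplasmic fractions gain protein while staining stays flat, I will suspect the antibody. The evidence for this antibody difference comes from one laboratory, so our lot and cells need their own validation.

If the order falls through, I will answer the question with fractionation westerns, where our Abcam vial is still useful.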